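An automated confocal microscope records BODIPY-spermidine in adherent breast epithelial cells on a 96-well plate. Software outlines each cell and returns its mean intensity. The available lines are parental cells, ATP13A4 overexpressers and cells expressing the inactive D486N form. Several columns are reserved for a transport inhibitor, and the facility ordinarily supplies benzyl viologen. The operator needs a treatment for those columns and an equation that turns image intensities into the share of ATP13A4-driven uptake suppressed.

Give the reserved columns 10 µM methylglyoxal bis(guanylhydrazone), known as MGBG, for 30 minutes before the probe, and measure its effect against the inactive mutant.

To see why, consider what lights a pixel. Camera offset and autofluorescence contribute a background, which probe-free wells let you remove. What remains is probe acquired independently of the added pump, U, and probe acquired because of it, P. With comparable expression, vehicle-treated mutant cells read U and wild-type cells read U + P. Their difference is P.

A drug changes U to some value U′ and leaves a fraction r of P. Treated mutant cells now read U′ and treated wild-type cells read U′ + rP, so their difference is rP. Dividing the two differences gives r, and therefore:

Share suppressed = 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

A useful blocker must bring r clearly below one. Benzyl viologen can leave it near one in these overexpressers, even though it inhibits native uptake in another line. It may target an earlier entry step that differs between cell types, but that is unproven. Changing the detector cannot fix this, because the probe has still entered the cells. MGBG resembles spermidine and lowers r by competing for uptake.

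Lay out all three lines with vehicle and with MGBG, in medium containing heat-inactivated serum and no aminoguanidine. After pretreatment, add 1 µM probe for two hours. Wash, image at fixed settings below saturation, subtract background, and average the cells in each well before applying the equation. Include a viability stain and cell counts, since overexpressers are unusually sensitive to MGBG. If suppression is too weak, titrate only within tolerated doses.

MGBG has other targets, including S-adenosylmethionine decarboxylase, and the overexpression evidence is limited to one cell background. Test both drugs on the first plate.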